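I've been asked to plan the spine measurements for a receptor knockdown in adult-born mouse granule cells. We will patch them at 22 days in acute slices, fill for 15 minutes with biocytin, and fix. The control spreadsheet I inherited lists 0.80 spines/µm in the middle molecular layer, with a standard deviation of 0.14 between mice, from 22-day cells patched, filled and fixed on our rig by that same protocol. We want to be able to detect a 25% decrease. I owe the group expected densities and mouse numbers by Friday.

First I need to know whether the baseline describes the kind of tissue I will be counting. Trouble arises when a density from perfusion-fixed brain is used to predict immature granule cells filled in living slices. The fills can come out lower by nearly half, even with excellent signal, and the absolute treatment difference tends to shrink with them. A design built on perfused numbers can then be badly underpowered.

This spreadsheet already comes from filled cells of the same age, prepared in the same way. Whatever slicing and patching do to spines is included in the 0.80. There is no change of preparation to allow for, and discounting the number would count any loss twice. I can do an ordinary power calculation.

1. I'll take 0.80 spines/µm as the expected control mean.
2. A 25% decrease puts the knockdown at 0.60, so the difference to detect is 0.20.
3. For 80% power at a two-sided 5% level, the number per group is approximately 16 × SD²/difference². That is 16 × 0.0196/0.04, or about eight mice. I'll aim for nine with usable cells, since the shortcut is slightly optimistic for small samples, and request ten to cover failed fills.
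4. I'll keep the cutting solution, time since slicing, 15-minute fill and fixation unchanged, because the baseline depends on them.
5. I'll interleave new control mice with the knockdowns. The spreadsheet is for planning, and the test will use concurrent controls.
6. I'll image the middle molecular layer, confirm similar fill brightness in both groups, and count blind.
7. I'll average cells within each mouse and report the difference and ratio with confidence intervals, describing the densities as those of slice-filled cells.

On Friday I'll propose expected densities of 0.80 and 0.60 spines/µm and ten mice per group.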